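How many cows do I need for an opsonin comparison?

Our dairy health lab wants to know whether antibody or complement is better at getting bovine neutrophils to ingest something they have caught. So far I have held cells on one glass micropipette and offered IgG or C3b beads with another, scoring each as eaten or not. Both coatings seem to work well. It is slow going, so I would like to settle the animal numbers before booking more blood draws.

Change the assay before adding cows. Hand-fed neutrophils can readily eat C3b beads that they would often leave on their surface in suspension, so a real IgG advantage can vanish. More animals cannot remove that bias. Its size in cattle is uncertain, but you can check by running both formats with identical beads, antibody, temperature and cell isolation.

For the ranking, let cells and beads collide on their own. Use beads covalently tagged with an Atto647 oligonucleotide, with equal opsonin densities low enough to avoid saturating uptake, plus a bare control. Shake roughly ten per neutrophil in serum-free medium at 37°C for 10–25 minutes.

Divide each tube on ice. Treat one portion for ten minutes with the complementary BlackBerry Quencher strand at 1 µM and the other with buffer, then fix both for cytometry. Only ingested beads escape quenching.

The share ingested is (Q/U − r)/(1 − r). Here Q and U are the quenched and unquenched means of all neutrophils, minus background, and r is that ratio for free beads. Compare coatings within each cow, and plan animal numbers from the variation in those paired differences.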